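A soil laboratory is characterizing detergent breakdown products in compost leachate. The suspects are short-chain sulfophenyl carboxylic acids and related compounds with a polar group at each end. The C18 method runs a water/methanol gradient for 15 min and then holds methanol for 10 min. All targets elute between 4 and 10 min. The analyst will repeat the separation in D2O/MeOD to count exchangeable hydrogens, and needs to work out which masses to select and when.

Each peak in the repeat run gets its mass from hydrogen exchange and its time from partitioning between the column and the eluent. The two can be worked out separately.

Hydrogens on O, N or S exchange with the solvent, each adding 1.00628 Da. A neutral molecule with n of them gains n × 1.00628. Forming a negative ion removes one deuteron, so [M−D]⁻ exceeds the normal ion by (n−1) × 1.00628. Forming a positive ion adds one, so [M+D]⁺ gains (n+1) × 1.00628. A target with two acidic hydrogens therefore gains 1.00628 as a singly charged anion.

During a fast gradient, retention is governed largely by the rising methanol fraction, which probably masks small solvent differences. Large advances are a concern for surfactants with one polar head and a long apolar tail that normally elute in the final methanol hold. These targets are polar at both ends and leave at least five minutes before the hold starts. Their normal retention times are thus the right guide, and the ordinary procedure follows.

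1. Center a window of about ±0.4 min on each normal time. A peak at 7.2 min gets 6.8–7.6 min.
2. Calculate a precursor for each plausible n and put it on an inclusion list, because signals average about half their usual size and weak anions can disappear.
3. Isolate about 1 m/z. Check the exact mass, since a carbon-13 peak is only 0.0029 Da lighter than a singly deuterated ion.
4. Run representative standards in both eluents, plot one retention time against the other, and adjust the windows to the small differences seen on this column.
5. Confirm pairs through accurate mass, corresponding fragments and consistent behavior of homologues, allowing for deuterium that fragments acquire in the collision cell.
6. Convert each confirmed anion's mass gain, Δm, into the count n = 1 + Δm/1.00628.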